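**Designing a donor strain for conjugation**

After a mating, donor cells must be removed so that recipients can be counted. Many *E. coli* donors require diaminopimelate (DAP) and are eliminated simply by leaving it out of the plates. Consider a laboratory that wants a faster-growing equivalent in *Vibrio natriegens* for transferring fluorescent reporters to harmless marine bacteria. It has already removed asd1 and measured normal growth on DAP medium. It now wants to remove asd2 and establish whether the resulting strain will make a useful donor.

Reading that normal growth as proof that the supplement works would be a mistake. The single mutant still makes its own DAP through Asd2. Once synthesis is abolished, external DAP does not appear to sustain *V. natriegens*, perhaps because it cannot reach the cytoplasm, where wall precursors are made. A direct second deletion is therefore likely to yield no mutants, whichever editing technique is used.

The sound course is to install a working gene before removing the last native one, and to test feeding separately.

1. Inventory the isozymes to establish which deletion eliminates the activity. Here it is asd2.
2. Transform the single mutant with a curable helper expressing asd1 constitutively. Choose an origin and marker that can coexist with the editing plasmid, and leave out the guide target and the deletion's homology arms.
3. Remove asd2 on standard salt-supplemented medium under selection for both plasmids. Attempt the same edit on DAP medium in cells carrying empty vector. Success confined to the helper strain implicates the supplement rather than the editing.
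4. Genotype by PCR from beyond the arms and by sequencing, verifying that the chromosome has no copy left. A screen for DAP requirement would discard the correct clones.
5. Cure the editing plasmid. Introduce a tightly regulated asd1 copy, keep it expressed, and only afterwards cure the constitutive helper. Check plasmid retention without antibiotics over the intended period of culture.
6. Turn expression off and follow growth over a range of DAP concentrations, including none, with lysine, threonine and methionine supplied throughout. Keep an expressing culture as a positive control, and allow time for existing enzyme to be diluted out.

Sustained growth that depends on DAP would justify attempting a helper-free donor. If no concentration restores growth, the laboratory needs a different counterselection.

This last test matters because the case against rescue rests on unsuccessful strain building in one genetic background, without any transport measurement. Prior complementation is likewise a general technique for essential genes whose success here must be confirmed. Species known to grow on supplied DAP need no such precaution.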